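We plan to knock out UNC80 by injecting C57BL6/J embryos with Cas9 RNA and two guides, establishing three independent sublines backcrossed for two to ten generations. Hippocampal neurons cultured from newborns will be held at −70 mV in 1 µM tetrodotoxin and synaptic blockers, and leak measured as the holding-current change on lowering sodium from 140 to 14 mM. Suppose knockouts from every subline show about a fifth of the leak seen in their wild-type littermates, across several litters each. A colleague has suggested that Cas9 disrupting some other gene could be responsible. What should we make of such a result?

The colleague's explanation requires an unintended mutation that both removes most of the sodium leak and consistently accompanies the UNC80 knockout. Cas9 can cut elsewhere, and because the sublines share the same guides, a favoured off-target site could be hit in more than one founder. Independent founders alone therefore do not settle the matter.

The breeding makes the explanation much harder to sustain. An unlinked mutation has a one-in-two chance of being passed on at each backcross, so its chance of persisting along a line of descent is roughly a quarter after two generations and a thousandth after ten. Even if retained, it would segregate independently of UNC80 and appear in wild-type littermates as often as in knockouts. It could add scatter, but would not produce the same genotype difference across several litters in every subline.

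A closely linked mutation could escape that segregation. However, it would have to arise on the targeted chromosome in all three founders, survive backcrossing and happen to control this particular current. A large deletion extending from the intended cut into a neighbouring gene faces a similar difficulty, since independent repair events usually differ. These possibilities are remote beside the direct explanation that UNC80 is an essential functional partner of NALCN, the principal neuronal sodium leak channel. Sequencing each allele as part of normal line characterisation would narrow them further.

The result should be read as strong evidence that UNC80 is required for about 80% of the sodium-dependent leak measured in these neurons at −70 mV. The remaining fifth could reflect other conductances, seal leak or residual NALCN activity. Restoring the current by re-expressing UNC80 would be a useful confirmation, but off-target editing is not a credible reason to withhold the conclusion.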